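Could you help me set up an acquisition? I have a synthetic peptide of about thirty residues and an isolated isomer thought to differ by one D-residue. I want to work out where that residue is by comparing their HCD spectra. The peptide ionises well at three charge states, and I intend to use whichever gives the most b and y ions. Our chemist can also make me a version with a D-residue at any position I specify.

Ask your chemist for a central epimer, and let that choose the charge. Counting fragments can lose the answer. In liraglutide, 3+ produces a complete set yet does not reveal central D-residues, whereas 4+ shows them as gains in nearby doubly charged y ions. Whether your peptide behaves similarly needs testing.

1. Run the known epimer and the all-L form at all three charges, scanning collision energy at each. Lower charges usually need more.
2. Take 20 spectra per sample. Match b and y ions within 10 ppm, keep fragment charges apart, and divide each intensity by the matched sum.
3. Subtract the all-L values and apply a t-test. You want a fragment near the known site that changes significantly, but does not change between separate all-L runs.
4. Measure your isomer under those conditions, and confirm any indicated position with synthetic epimers.

A flat result on the isomer would not rule out a D-residue. Adopt the charge and energy that distinguish your known epimer, and if none does, change methods.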